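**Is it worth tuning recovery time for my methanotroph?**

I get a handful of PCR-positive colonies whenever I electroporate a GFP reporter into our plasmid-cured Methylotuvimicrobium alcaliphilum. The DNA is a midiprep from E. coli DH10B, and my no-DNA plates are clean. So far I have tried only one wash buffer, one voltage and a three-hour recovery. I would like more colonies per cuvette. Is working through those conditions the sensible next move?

**Best answer**

Yes, go ahead. The time to postpone tuning is when the plasmid came from a host lacking Dcm methylation, such as JM110, INV110 or BL21. Such DNA may give no transformants in this species and should be remade first. Your midiprep came from DH10B, which is Dam⁺ Dcm⁺, so it already carries the appropriate marks. Remaking it in TOP10 would add nothing.

Use that same midiprep throughout, keeping DNA mass and cell density constant. Start with recovery, since three hours may be short. Compare it with overnight and one longer period, all without antibiotic. Overnight is only a starting guess, and long recoveries can also raise counts simply because transformants divide. Then compare wash buffers, followed by voltages.

Run each comparison about three times, retaining the no-DNA control, and calculate:

Efficiency = colonies / (micrograms of DNA × fraction plated).

Keep confirming colonies by PCR, and adopt the conditions that consistently do best in your own strain.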